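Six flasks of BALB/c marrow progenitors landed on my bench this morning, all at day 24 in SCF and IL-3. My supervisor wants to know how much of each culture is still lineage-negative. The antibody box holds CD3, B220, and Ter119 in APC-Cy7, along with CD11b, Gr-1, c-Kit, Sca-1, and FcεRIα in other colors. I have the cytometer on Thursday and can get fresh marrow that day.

The natural first move is to leave out the lineage antibodies and gate on that fluorescence-minus-one (FMO) tube. But after 24 days in IL-3, my flasks may be mostly mast cells, which take up antibodies nonspecifically despite Fc block. The FMO would miss this, and I would mistake their dim smear for lymphoid or erythroid cells. If half of them crossed the line, I could lose tens of percentage points.

So I need a tube carrying the entire panel, with each lineage antibody swapped for a control of matching isotype, fluorochrome, and concentration. My boundary goes above its smear. I will try the 99.5th percentile, which is only a suggestion, and make sure fresh marrow positives still clear it.

Full stain, FMO, and isotype tubes will all get heparin during blocking, at the smallest dose that pulls the isotype toward the FMO without weakening real staining. Because the evidence is qualitative, I will leave heparin out of one extra isotype tube and check that the smear is larger there and mainly FcεRIα-positive. Finally, I will split my lineage-negative result by FcεRIα.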